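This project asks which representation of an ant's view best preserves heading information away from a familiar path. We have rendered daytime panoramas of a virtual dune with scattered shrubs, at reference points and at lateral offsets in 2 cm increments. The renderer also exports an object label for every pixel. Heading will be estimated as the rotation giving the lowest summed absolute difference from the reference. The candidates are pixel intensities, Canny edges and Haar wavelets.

In daylight panoramas, the largest intensity differences usually lie between sky and vegetation. They can control the match, probably by aligning close shrubs whose silhouettes shift quickly with position. Edges and wavelet details already map uniform sky to zero. Our analysis must separate that effect from feature extraction, because it can be large enough to reverse the ranking.

**Primary baseline.** We will convert views to greyscale, derive sky masks from the renderer's labels, and confirm by eye that sunlit sand is spared. Masked pixels will be set to zero in reference and displaced views alike, with all other values retained. As zero has not been optimised, we will verify that contrast between sky and terrain falls. Unmodified greyscale will appear as a secondary comparator.

**Encodings.** Each candidate will be evaluated at 0.5, 1, 2 and 4°/px. Wavelet views will consist of first-level vertical Haar detail magnitudes, with horizontal details also examined at 2 and 4°/px.

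**Outcome.** A location fails when its heading error exceeds 22.5°. Tolerance is the lateral distance at which 10% of locations fail. We will recompute the ranking with stricter and looser limits.

**Perturbations.** The analysis will be rerun with 5° and 10° of pitch, the same amounts of roll, and an inserted obstruction.

**Decision rule.** An encoding will be declared better than intensities only if it exceeds the primary baseline. A gain over unmodified greyscale alone will be reported as achievable through sky handling.

**Expectations and scope.** At 1°/px, adjusted pixels may equal edges and surpass wavelets. In unperturbed views, we expect any wavelet lead at 0.5°/px, where distant shrubs retain fine detail. We will sum coefficient magnitudes down each column to see whether those shrubs carry the weight. Prior support is thin, and our conclusions will not cover dark skies, different vegetation or whole routes.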